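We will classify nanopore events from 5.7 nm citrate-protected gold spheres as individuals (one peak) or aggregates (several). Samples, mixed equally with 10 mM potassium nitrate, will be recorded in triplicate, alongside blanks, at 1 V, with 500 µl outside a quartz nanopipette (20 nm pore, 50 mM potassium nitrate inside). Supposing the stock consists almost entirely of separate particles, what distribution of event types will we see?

I first wonder whether the measurement could make its own aggregates. Citrate gold is stabilized by charge, but equal mixing gives only 5 mM added potassium nitrate, well below the tens of millimolar usually needed for rapid clumping. The 50 mM inside is more threatening, yet particles meet it only as they cross the tip. To clump there, they must also meet each other. Even at an illustrative 100 nM, a sensing region a few tens of nanometres across holds roughly a thousandth of a particle on average. Capture would need to concentrate them around a hundredfold or more to make encounters common. That could happen at a clogging tip, but it should announce itself through a drifting baseline and long, ragged events.

Then I consider what the amplifier misses. A 5.7 nm sphere gives a small, brief signal in a 20 nm pore, so many passages may go unrecorded, favouring slower particles and clusters. This could inflate the aggregate share. However, the stock contains very few clusters, and a compact dimer passing quickly would usually give one deeper peak anyway. Multiple peaks require resolvable structure, rattling at the entrance or coincident arrivals.

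I therefore expect predominantly single-peak events, classified as individuals, with a small minority of longer multi-peak events and few of either in the blanks. I would report these as fractions of detected events, since they will not give the stock's exact aggregate percentage, and a few multi-peak traces would be entirely compatible with a well-dispersed sample.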